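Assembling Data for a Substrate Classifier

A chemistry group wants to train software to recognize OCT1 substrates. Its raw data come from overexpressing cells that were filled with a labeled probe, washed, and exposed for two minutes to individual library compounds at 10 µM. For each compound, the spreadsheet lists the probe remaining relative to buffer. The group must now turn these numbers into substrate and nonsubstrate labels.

Assign no negative label from these data alone. The tempting rule says that substrates drive probe out by exchange, so anything else is a nonsubstrate. However, a transported compound can inhibit efflux, leaving around twice the control amount after two minutes. This can happen far below its uptake Km and without inhibition of probe uptake, since neither describes binding at the inner face. The classifier would learn to reject real substrates.

1. Mark ratios reproducibly below one as probable substrates, and all others as unresolved.
2. Retest high ratios first, adding time-zero and sub-minute samples to verify equal loading and catch early separation.
3. Repeat the efflux measurement in empty-vector cells to check dependence on OCT1.
4. Measure each unresolved compound's own uptake in OCT1 and empty-vector cells, and label it from that comparison.
5. Withhold untested compounds from training.

How often substrates behave this way is uncertain, and the twofold figure is based on just one pairing. Direct uptake will show how many labels it affects in a particular library.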